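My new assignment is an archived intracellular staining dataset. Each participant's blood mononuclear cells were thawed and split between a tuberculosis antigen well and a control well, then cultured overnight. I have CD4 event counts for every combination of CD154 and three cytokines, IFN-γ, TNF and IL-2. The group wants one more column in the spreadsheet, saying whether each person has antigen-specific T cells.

Each stimulated count is a mixture of cells that recognised antigen, cells already expressing the marker, and cells activated non-specifically by stimulation. My control well estimates only the second group, and noisily. For CD154 that group can be large, so a positive remainder could have me labelling many unsensitised people as sensitised.

After viewing each marker's raw background, I will therefore base the column on cells expressing any of the three cytokines, which are usually much quieter. I will feed positive and total counts from the paired wells to the MIMOSA mixture model, or use one-sided Fisher's exact tests adjusted by Benjamini–Hochberg. A "yes" needs a false discovery rate within 0.01 together with a frequency at least threefold the control. A "no" will not exclude a weak response. CD154-only cells get their own column, marked as unconfirmed.

Reports on this CD154 behaviour are few and inconsistent. I will ask for identically processed IGRA-positive and IGRA-negative samples from this population and see whether each readout tells them apart.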